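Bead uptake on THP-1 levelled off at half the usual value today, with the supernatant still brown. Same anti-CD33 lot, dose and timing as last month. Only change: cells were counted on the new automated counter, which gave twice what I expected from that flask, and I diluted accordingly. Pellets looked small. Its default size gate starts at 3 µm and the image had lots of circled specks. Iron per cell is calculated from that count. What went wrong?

The counter almost certainly counted debris as cells. You then labelled about half as many cells as intended and divided their iron by the inflated count, halving the apparent uptake. That also explains the small pellets. A brown supernatant is normal with excess beads.

1. Recount the flask on a haemocytometer with trypan blue. About half the automated count confirms it.
2. Raise the lower size gate to around 8 µm, check that only cells are circled, and compare with your manual count.
3. Rescale today's result using the corrected count, reanalysing the saved image if possible. Beads per cell were doubled, and a single incubation's plateau can rise with dose even with beads left over, so repeat at the usual ratio if you need a strict comparison with last month.

Next time, count after the final wash so losses don't skew the result. If the two counts agree, check viability and CD33 staining instead.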